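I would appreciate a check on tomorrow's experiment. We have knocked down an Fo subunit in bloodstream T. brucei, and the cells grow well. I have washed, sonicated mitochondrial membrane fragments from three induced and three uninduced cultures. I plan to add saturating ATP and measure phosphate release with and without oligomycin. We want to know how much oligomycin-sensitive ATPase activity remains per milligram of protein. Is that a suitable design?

Yes, go ahead. Oligomycin is a weak probe when you compare growth EC50s in living cells, where spare capacity conceals partial loss and blocking ATP import with carboxyatractyloside discriminates better. Your sonicated fragments expose the enzyme directly to ATP, so you are measuring capacity itself, with no need for the carrier. Keep phosphate release linear with time and protein, and include a no-membrane blank. Subtract the rate with saturating oligomycin from the untreated rate, normalize to protein, and divide induced by uninduced. That subtraction also excludes any free F1 activity.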